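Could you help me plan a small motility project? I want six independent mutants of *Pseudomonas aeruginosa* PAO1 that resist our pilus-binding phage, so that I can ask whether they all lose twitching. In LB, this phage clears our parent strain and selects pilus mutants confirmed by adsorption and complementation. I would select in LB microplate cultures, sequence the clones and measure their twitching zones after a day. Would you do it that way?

Yes, I would. I would reconsider the broth only if killing were too weak to select mutants. That happens with some LUZ24-like phages on PAO1 in LB, where acetate minimal medium allows clearing and selection of Psl receptor mutants. Not every lab sees the same thing, so in that situation you would compare killing in both media against cultures without phage. Your phage clears your parent in LB and delivers confirmed receptor mutants, so you already have working conditions.

Start ten cultures from separate colonies to leave yourself spares. Challenge each with excess phage at 37°C, and keep uninfected wells alongside to confirm the usual clearing. When infected wells regrow, take one clone from each, streak it three times and retest its resistance. Sequence the clones together with the parent, and verify new receptor candidates by adsorption and complementation.

For twitching, stab each clone through 1% LB agar to the plastic, incubate for a day, and compare the zone at that interface with the parent's on replicate plates.

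Go ahead with your selection in LB.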